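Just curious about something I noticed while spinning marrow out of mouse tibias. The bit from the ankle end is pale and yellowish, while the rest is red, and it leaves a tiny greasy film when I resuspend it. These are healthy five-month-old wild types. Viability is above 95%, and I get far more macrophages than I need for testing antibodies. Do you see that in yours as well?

What you're seeing is completely normal. The ankle end of a mouse tibia holds yellow marrow, roughly from where the fibula joins it downwards. It's packed with adipocytes and is known as constitutive marrow adipose tissue. It forms in the first weeks of life and is well established by five months, while the marrow nearer the knee stays red because it's busy making blood.

The greasy film is lipid from those adipocytes, which are fragile and tend to burst during spinning and pipetting. Any that survive float, so they leave with the supernatant. Your macrophage precursors come mostly from the red portion and pellet as usual.

With that viability and more cells than you need, there's no reason to change the prep. If the film ever bothers you, aspirate it from the surface after the next spin and move the resuspended pellet to a fresh tube.

Since you have cells to spare, you could freeze some fresh marrow in 90% serum and 10% DMSO, at around ten million cells per vial. It makes good macrophages after thawing and could save you a mouse for the next batch of antibodies.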